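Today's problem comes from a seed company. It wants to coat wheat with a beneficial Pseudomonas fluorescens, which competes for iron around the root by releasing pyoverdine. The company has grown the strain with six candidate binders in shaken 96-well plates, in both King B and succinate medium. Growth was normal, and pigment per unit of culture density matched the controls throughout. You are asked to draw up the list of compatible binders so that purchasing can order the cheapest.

Your list depends on those negatives, and both media shared one vessel. Wells can run short of oxygen, holding control production down and concealing losses of a quarter or much more. The evidence is narrow, so check your strain. Regrow it with every binder, at the highest screened dose allowing normal growth, using 5 mL in 50 mL flasks at 180 rpm. Run matched plates, with three biological replicates and solvent controls in each format. Divide treated pigment per cell density by the corresponding control. Approve binders whose confidence intervals exclude meaningful losses in both.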